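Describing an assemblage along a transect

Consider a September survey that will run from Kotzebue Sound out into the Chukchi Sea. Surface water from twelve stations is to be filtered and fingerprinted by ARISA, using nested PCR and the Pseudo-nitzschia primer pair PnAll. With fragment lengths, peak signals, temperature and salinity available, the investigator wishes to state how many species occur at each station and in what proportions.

A fragment of the expected length need not come from the intended genus. In nested PnAll profiles of Alaskan seawater, the common 190 bp peak belongs to Fragilariopsis oceanica. Suppose a station has one Pseudo-nitzschia species and this peak, with equal signals. Counting both doubles richness and puts the true species at 50% when it should be 100%. The F. oceanica share tends to be greater in colder, saltier water, so the error could pass for a gradient along the transect.

Identify peaks before doing any arithmetic. Calibrate against sequenced products at 1 bp resolution, and confirm common peaks by sequencing. Assign P. pungens (142 bp), P. obtusa (147), P. seriata (150 and 151), P. delicatissima (168), P. arctica (178) and P. granii (180). Always exclude 190 bp from the genus, and leave other sizes unassigned.

Begin by trying confirmed targets alone in both count and denominator, then check whether including all peaks changes the values or trends. Omitting unassigned peaks may undercount the genus, so present the result as covering confirmed species, accompanied by separate total-signal shares for F. oceanica and unassigned peaks.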